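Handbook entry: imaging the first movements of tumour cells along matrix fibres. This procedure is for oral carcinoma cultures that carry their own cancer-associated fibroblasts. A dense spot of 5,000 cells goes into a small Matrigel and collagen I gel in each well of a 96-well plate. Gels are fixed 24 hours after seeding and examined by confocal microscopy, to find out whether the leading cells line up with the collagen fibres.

1. Check the endpoint. Dense spots of tumour cells and fibroblasts can contract and destroy small collagen-containing gels in about five days, so week-long assays need pure Matrigel, with the medium driving invasion. These gels are fixed at 24 hours, well before that.
2. Cast the usual collagen mixture, because Matrigel alone lacks the fibres you want to image.
3. Spot the cells and feed as normal, since a one-day culture needs no special medium to avoid collapse.
4. Fix on schedule to preserve cell positions, and measure alignment with the fibres.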